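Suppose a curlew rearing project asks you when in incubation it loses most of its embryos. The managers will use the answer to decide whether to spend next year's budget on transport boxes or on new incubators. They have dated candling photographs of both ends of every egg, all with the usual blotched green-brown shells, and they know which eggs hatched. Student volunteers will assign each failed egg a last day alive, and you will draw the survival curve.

Now, that curve depends on how the students recognize life. If they need to see vessels, which these shells can conceal, they will date deaths too early, and you may wrongly blame transport.

So send them to the blunt-end picture and the border of the air cell. Sharp and smooth suggests alive. Blurred suggests dead or infertile. A poor picture counts as unreadable. When they hesitate, an evenly dark shadow with a distinct edge at the pointed end favors life.

Use the hatched eggs to learn at what age the border becomes dependable, because blur before then cannot date a death. Set aside as probably infertile the eggs that never grew a distinct shadow. Then place each later death between the last sharp picture and the first persistently blurred one, allowing that blurring takes time.

This cue comes from one ibis species and has not been tested alone. Give the students age-matched references, test them blind on other eggs of known status, and see whether different scorers produce the same curve before anyone spends money.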